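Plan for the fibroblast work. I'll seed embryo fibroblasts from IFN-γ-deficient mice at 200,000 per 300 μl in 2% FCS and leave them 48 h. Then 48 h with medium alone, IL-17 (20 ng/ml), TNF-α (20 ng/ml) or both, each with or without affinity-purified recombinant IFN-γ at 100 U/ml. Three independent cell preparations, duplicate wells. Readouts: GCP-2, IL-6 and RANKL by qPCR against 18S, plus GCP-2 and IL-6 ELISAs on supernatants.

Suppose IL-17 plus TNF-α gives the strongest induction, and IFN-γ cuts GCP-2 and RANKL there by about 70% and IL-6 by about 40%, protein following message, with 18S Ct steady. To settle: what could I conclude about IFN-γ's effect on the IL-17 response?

IL-17 is a fairly weak stimulus alone in fibroblasts, but cooperates with TNF-α, partly by stabilising transcripts that TNF-α induces. The combination should therefore give the widest range for seeing inhibition. The cells cannot make IFN-γ but retain its receptor, so each matched pair of wells measures the effect of the added cytokine. qPCR against 18S gives message relative to cellular RNA, and the ELISAs show whether secretion follows.

Could IFN-γ simply be depressing production of everything? That would need substantial cell loss or a broad shutdown of expression. Fewer cells would lower supernatant protein, but would not by itself lower message per unit of 18S. A translational block would mainly reduce protein, whereas here protein follows message. A uniform fall in mRNA also fits poorly with IL-6 retaining 60% of its level while GCP-2 and RANKL retain 30%. Finally, 100 U/ml is an ordinary signalling dose, at which fibroblasts actively induce many genes, and affinity purification makes an inhibitory contaminant unlikely. General depression is a poor explanation for this pattern.

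If the result holds across the three preparations, I can conclude that IFN-γ acts directly on these fibroblasts to inhibit their response to IL-17 plus TNF-α. Inhibition is partial and differs by gene, being about 70% for GCP-2 and RANKL and about 40% for IL-6. It extends to secreted protein for GCP-2 and IL-6, while the RANKL conclusion is at the mRNA level.

For the analysis, I'll average duplicate wells and compare with and without IFN-γ within each preparation (n = 3), using ΔCt values and log concentrations. The single-cytokine pairs already in the plan will show whether the inhibition falls on the IL-17 response alone, the TNF-α response, or mainly their synergy.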